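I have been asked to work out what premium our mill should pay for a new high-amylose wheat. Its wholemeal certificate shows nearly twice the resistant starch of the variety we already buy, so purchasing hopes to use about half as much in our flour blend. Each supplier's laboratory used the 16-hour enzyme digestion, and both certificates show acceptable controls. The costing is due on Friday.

My costing rests on that ratio, yet a different pancreatic α-amylase lot alone can double a wholemeal result while barely moving controls or purified starch. These certificates cannot even tell me which wheat is richer.

I will have three independent samples of each milled alike and assayed together with one recorded lot, on a dry-weight basis. Because the shift varies by flour, I need everything repeated with a second lot. I will cost the blend under each lot's ratio and recommend paying only for an advantage that both show.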